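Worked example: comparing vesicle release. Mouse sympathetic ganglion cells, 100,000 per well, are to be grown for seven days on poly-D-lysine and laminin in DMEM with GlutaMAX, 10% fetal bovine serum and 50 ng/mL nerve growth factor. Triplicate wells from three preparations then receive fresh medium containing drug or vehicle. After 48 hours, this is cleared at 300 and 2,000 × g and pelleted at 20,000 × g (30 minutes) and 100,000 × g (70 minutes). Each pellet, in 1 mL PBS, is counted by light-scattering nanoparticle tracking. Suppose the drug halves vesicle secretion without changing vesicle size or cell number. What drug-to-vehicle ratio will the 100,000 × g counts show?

I first ask what this method assumes. Differential centrifugation with particle counting works best on medium from millions of actively secreting cells, grown without serum or with vesicle-depleted serum. It relies on most pelleted particles coming from the cells, because light scattering cannot identify their origin.

Here I have only 100,000 ganglion cells, plus any glial expansion, and 10% serum with no stated depletion. The fresh medium brings bovine vesicles, protein aggregates and lipoproteins, many of which survive the early spins and appear in the 100,000 × g pellet.

Could that background be small enough to ignore? As a rough estimate, hundreds to a few thousand vesicles recovered per cell would give 10⁷ to a few times 10⁸ particles, while a milliliter of this medium could contribute 10⁹ or more. Even equal contributions would shift the ratio to 0.75. With a tenfold serum excess, it becomes 10.5/11, or about 0.95.

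I therefore expect a ratio close to 1, probably indistinguishable from no effect, despite the halved secretion. I would collect in defined serum-free medium with nerve growth factor, check viability, and process cell-free medium from coated wells alongside. Pooling wells and resuspending in less than 1 mL would help lift the cellular signal above that blank.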